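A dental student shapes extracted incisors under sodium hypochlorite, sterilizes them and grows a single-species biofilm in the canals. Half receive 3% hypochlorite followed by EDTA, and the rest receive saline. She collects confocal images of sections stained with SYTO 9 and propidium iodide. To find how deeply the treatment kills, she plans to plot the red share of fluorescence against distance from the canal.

**1. How can a red gradient arise in these sections?**

Dead bacteria take up propidium iodide, but dentin eroded by hypochlorite and EDTA probably retains dye too. The matrix stains between tubules near the canal, then only along tubule walls, fading with depth. Her curve could thus show apparent killing without any bacteria.

**2. Why can she not simply subtract the saline group?**

Those roots escaped the final treatment's damage, so their background does not match. They also met hypochlorite during shaping, which may have reddened her baseline beyond any rinsing. She should prepare new roots using saline, a short application of sonically activated 17% EDTA, and ultrapure water.

**3. How can she establish which red signal means killing?**

Since the artifact is only sparsely documented, she must test for it by fully treating uninfected incisors and imaging equivalent depths and levels at unchanged settings. At high magnification, she should count cells inside tubules, excluding halos and matrix haze. If her rules still find appreciable killing in uninfected teeth, she should declare the images confounded and turn to culture.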